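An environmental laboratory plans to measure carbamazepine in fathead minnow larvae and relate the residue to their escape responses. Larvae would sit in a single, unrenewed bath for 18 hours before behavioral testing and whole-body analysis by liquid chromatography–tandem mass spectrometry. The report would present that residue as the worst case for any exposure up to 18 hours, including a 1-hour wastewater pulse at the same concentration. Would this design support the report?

**1. What could a hasty report get wrong?**

It could understate the early residue by assuming that levels only climb. In AB zebrafish 6–7 days old, soaked in 5 mM sodium valproate, body levels reach a few percent of the bath at 1 hour and end about two-thirds lower at 18. If the minnows do likewise, the overnight value is no worst case.

**2. Can that two-thirds serve as a correction?**

No. Even the valproate result differs among labs, and the pattern depends on the compound. Fat-soluble pteryxin at 20 µM drops only about a fifth in those zebrafish. Carbamazepine in minnows must be checked directly.

**3. What should the laboratory do?**

Measure residues and escape responses at both 1 and 18 hours. Use three pools of six larvae per time, matched in harvest age and washing, and calibrate in minnow extract. Include dipped, immediately washed larvae to detect surface residue, and record final bath concentration, pH and health. Address any carryover, drift or illness and repeat. If residues hold or rise, retain the overnight design. If they fall, report each duration with its own residue.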